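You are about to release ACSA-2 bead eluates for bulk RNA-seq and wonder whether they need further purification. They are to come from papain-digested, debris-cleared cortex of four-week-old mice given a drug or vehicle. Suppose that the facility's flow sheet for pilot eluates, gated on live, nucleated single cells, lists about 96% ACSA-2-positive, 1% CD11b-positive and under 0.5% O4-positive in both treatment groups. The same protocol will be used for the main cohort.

Further purification is needed when ACSA-2 selection brings along enough other cells to distort a bulk profile. In juvenile mouse forebrain undergoing myelination, O4-positive oligodendroglial cells can account for something like a third of the eluate, though the data behind that figure are few. A different share in treated and control samples can then masquerade as a drug response. The remedy in that situation is to remove them with anti-O4 beads before selecting astrocytes.

Check the O4 entry on the flow sheet. Here it is negligible, it is negligible in both groups, and it was measured on intact single cells prepared by the protocol you will use. The pilot has therefore already answered the question that would justify depletion. Adding it would mean another sort, a possible loss of astrocytes and an unestablished effect on gene expression, with almost nothing to remove.

Repeat the stain if you later change the age of the mice or the cleanup method, since either may shift contamination considerably. For this cohort, keep the single ACSA-2 selection, make the ordinary RNA quality checks and submit the samples.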